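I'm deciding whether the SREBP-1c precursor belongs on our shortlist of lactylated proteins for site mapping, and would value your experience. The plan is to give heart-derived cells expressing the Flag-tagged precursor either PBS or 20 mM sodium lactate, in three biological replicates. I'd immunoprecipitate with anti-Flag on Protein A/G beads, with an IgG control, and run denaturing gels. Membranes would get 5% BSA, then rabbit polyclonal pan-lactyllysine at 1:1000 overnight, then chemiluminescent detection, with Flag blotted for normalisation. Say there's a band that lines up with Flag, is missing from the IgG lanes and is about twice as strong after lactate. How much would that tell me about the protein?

The obvious reading is that the precursor is lactylated and that lactate increases the modification. The band tracks Flag on a denaturing gel and is absent with IgG, and a doubling that holds after Flag normalisation across three replicates isn't just more protein.

Could the antibody be seeing acetyl-lysine instead? SREBP-1c can be acetylated, and lactate can feed acetyl-CoA, so it's conceivable. But lactyl is bulkier and carries a hydroxyl group, which gives antibodies a real difference to recognise, and these reagents are normally screened against acetylated peptides. To explain your result, yours would need substantial cross-reactivity, and acetylation of this protein would also have to roughly double. Nothing here suggests either, whereas 20 mM lactate is a direct way to drive lactylation. Site mapping will separate the two anyway, since lactyl adds 72.02 Da and acetyl adds 42.01 Da.

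The blot won't tell you which lysines are involved or what fraction is modified, but it is good evidence of lactate-responsive lactylation of the tagged precursor. I'd put it on the shortlist.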